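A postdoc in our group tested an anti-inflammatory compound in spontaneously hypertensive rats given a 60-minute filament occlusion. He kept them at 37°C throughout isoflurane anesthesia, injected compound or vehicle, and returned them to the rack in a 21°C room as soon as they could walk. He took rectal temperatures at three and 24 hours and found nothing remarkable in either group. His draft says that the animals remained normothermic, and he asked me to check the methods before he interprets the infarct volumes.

The draft's claim is not supported, because nobody measured the period when these rats were probably coldest. Isoflurane widens skin vessels and suppresses heat production, and waking does not immediately restore temperature control. In unwarmed cages at 21°C, he should expect a loss of 2–3°C, reaching about 34.5°C some 45 minutes after waking, with vehicle as well as compound. By three hours, much of that dip could be gone.

He cannot rely on the stroke to keep them warm. Fever can occur when ischemia reaches the hypothalamus, which depends on the filament and occlusion time. This strain may average only 37–38°C after filament occlusion even with postoperative warming.

The expected dip is extrapolated from rats without stroke, so I advised him to measure it and then control it as follows.

1. He should pilot his current recovery conditions in sham and stroke rats, with implanted loggers sampling about every five minutes.
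2. He should record air temperature beside the cages, since a warmer or cooler spot will change the response.
3. He should repeat the treatment comparison with each cage half over a 37°C mat for about six hours, letting the rat choose its position. This is the most important change.
4. He should compare each animal's minimum, time to minimum, and time below a preset 36°C threshold across treatments. He must inspect absolute temperatures too, because two groups can agree while both are cold.
5. He should continue logging through 24 hours and prolong warming if necessary, since an occasional rat drops below 35°C after the mat is removed.

Cooling itself protects the brain, and it may strengthen a drug's effect even when groups cool equally, though that interaction is unproven. For now, his paper should say that temperature was controlled during surgery only. Any benefit needs confirmation under measured normothermia.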